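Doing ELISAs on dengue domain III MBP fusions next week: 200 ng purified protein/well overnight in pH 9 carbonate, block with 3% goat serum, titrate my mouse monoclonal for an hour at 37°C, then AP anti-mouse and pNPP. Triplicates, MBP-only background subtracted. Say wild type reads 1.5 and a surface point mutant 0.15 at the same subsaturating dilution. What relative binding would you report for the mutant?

The obvious reading is 0.15 divided by 1.5, or 10% of wild-type binding. That could mislead if the mutant coated the plate much less well, or if the antibody were saturating and compressing the difference. However, you are coating equal amounts of purified protein, and one surface substitution is very unlikely to change adsorption tenfold when most of the fusion is identical MBP. You are also comparing at the same subsaturating dilution, with background removed. The simple reading holds, so I would report about 10% of wild-type binding, a 90% reduction in ELISA signal at that dilution, with the spread of your triplicates.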